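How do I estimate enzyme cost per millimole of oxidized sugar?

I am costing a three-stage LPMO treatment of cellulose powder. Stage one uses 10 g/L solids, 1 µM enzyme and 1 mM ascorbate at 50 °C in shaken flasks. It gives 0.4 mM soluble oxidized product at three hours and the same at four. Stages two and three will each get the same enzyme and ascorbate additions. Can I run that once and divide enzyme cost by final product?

Replenishing both at every stage is the usual approach, but it assumes the ascorbate is gone, and it could inflate your cost. At about one ascorbate per cleavage, your soluble product explains only 40% of the supply. LPMOs can become inactive while reductant and cellulose remain. Another 1 mM ascorbate may then make your expensive fresh enzyme less productive, probably through excess peroxide.

Choose the feed first. Divide a stalled flask into an untouched control and four treatments at the original doses: enzyme only, ascorbate only, both, and cellulose with ascorbate. After about 20 hours, filter, treat with endoglucanase, and measure oxidized dimers and trimers. Compare gains over the control after adjusting for added volume.

If enzyme by itself revives the reaction, make that stage two, unless adding both gives more. The penalty is known for very few enzymes, so you cannot borrow a correction factor. Check again before stage three, when ascorbate really may be spent. Then divide total enzyme cost by the millimoles obtained with the best schedule.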